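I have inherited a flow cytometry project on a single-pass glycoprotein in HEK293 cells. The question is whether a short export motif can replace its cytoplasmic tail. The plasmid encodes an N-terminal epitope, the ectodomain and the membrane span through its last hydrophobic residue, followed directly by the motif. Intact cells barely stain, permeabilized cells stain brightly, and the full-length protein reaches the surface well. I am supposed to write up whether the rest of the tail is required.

The native protein stops at its last hydrophobic residue, which makes me wonder what came next. Lysines and arginines often sit there and help hold the helix's cytoplasmic end in place. Without them, the protein might stay in the endoplasmic reticulum (ER) even with a working motif. The full-length control restores everything together, so it cannot tell me which part matters.

I will check the native junction first. If a basic residue was lost, I need four constructs: the bare truncation, the motif alone, that residue alone, and the residue followed by the motif. For each, I will divide background-subtracted surface staining by total staining and compare with full-length and ER-resident controls. Endoglycosidase H resistance, read against a PNGase F digest, will check ER exit independently.

If only the combination gets out, the junction was probably masking the motif. Even partial rescue would be informative. A neutral residue at the same position will separate charge from spacing.

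The support for this comes from one receptor, so it may not hold here. Until I have tested it, I will call sufficiency unresolved.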